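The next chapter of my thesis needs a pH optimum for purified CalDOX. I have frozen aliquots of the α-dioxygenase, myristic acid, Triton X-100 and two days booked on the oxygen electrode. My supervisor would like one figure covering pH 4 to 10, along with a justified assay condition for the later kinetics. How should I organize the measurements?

The buffers will decide what this figure looks like, so I'll choose them first. Davies universal buffer is tempting because it is supposed to take buffer identity out of the question. With purified CalDOX and LepDOX, though, it leaves measurable activity at just pH 7, around one tenth of what Tris supports. Suitable single buffers give nearly full activity all the way from pH 6 to 9. I would be defending a peak created by my own solutions, and converting to relative activity wouldn't rescue it, because the proportional loss varies with pH.

I also won't bridge the middle of the range with 0.1 M sodium phosphate. Rates in it fall well below those in acetate at pH 6 or Tris at pH 7. In the discussion, I can offer inhibition by phosphate or an ionic strength effect on fatty acid availability, but only as possibilities. PIPES appears to lower CalDOX activity too, so I'll skip it.

First, I'll make 0.1 M sodium acetate at pH 4, 5 and 6, followed by Tris–HCl at 7, 8 and 9 and glycine–NaOH at 9 and 10, at the same concentration.

Second, I'll put a pH probe in the complete reactions. Neither acetate at 6 nor Tris at 7 buffers strongly enough for me to trust the bottle's label.

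Third, I'll collect initial oxygen consumption rates with equal amounts of enzyme, always at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100. I expect little at pH 4–5. Protonation makes fatty acids less soluble, so I'll describe the profile as reflecting both substrate and enzyme.

Finally, I'll draw three traces against measured pH. Any step between Tris and glycine at pH 9 belongs to the buffers and stays in the figure.

The chapter will present that three-buffer profile, and my kinetics will go ahead in Tris–HCl at pH 7.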